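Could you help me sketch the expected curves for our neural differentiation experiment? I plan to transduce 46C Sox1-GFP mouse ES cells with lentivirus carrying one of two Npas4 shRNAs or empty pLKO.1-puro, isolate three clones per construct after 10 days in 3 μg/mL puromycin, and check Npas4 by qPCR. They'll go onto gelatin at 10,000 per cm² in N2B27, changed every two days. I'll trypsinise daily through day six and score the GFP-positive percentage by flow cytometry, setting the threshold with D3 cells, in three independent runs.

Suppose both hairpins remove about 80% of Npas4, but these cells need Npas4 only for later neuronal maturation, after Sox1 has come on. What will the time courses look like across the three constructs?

I start with what GFP reports, which is entry into the Sox1-positive progenitor state. If Npas4 is needed only afterwards, removing 80% of it shouldn't change when or how many cells turn green.

Could transduction and cloning shift the curves anyway? Insertion sites and ten days of selection can leave clones with different differentiation tendencies. But the empty-vector clones undergo the same treatment, and a false knockdown effect would need the six hairpin clones to shift together relative to the three controls. I'd expect scatter of roughly ten percentage points between clones, without that pattern.

I also remember that the 46C reporter carries puromycin resistance linked to Sox1. That locus is essentially silent in undifferentiated cells, so selection should still pick out transduced cells. Puromycin isn't in the differentiation medium, so it won't enrich for green cells either.

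Finally, Sox1 falls as neurons mature, so blocked maturation might keep cells green longer. Through day six, though, neurons are a small minority and GFP lingers, so any difference should be slight.

I'd sketch three essentially overlapping S-shaped curves, sampled from sister wells each day. As rough estimates, they stay within a few percent of the D3 background through days one and two, reach 10–30% on day three and 40–65% on day four, and level off around 60–80% on days five and six. Both hairpins should track the empty vector, and revealing the maturation defect would take later cultures and neuronal markers.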